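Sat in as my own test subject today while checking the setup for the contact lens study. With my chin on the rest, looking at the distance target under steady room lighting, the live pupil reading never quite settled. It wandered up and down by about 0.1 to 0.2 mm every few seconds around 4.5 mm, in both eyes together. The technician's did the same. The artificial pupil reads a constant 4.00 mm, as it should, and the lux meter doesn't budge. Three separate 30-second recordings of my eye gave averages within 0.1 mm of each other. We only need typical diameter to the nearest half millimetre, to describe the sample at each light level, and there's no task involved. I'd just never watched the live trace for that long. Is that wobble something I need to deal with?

No, that wobble is normal pupillary unrest, often called hippus. Both pupils share the same fluctuating neural drive, so they move together, and 0.1 to 0.2 mm is ordinary under steady light. Your constant artificial pupil and lux readings show that the equipment and lighting are stable.

Your 30-second averages already agree well within the half millimetre you need. Let the pupil adapt at each light level, record for 30 seconds as you did today, and report the average with blinks excluded.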